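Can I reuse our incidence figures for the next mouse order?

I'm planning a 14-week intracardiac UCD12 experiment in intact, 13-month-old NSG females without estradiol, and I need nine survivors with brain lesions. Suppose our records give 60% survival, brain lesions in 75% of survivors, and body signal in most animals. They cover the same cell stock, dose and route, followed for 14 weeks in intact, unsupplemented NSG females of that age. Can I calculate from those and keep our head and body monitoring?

Figures like these come from injecting a particular line into a particular host and counting who survives and who develops disease over a set period. They describe that combination, so what matters is whether you are about to repeat it.

People go wrong when they take a line's need for estradiol in young mice and predict little disease in old, unsupplemented ones. UCD12 does form brain and extracranial metastases in aged NSG females without added hormone, so that prediction would leave them unprepared. Your records, though, already come from the age, strain and estrogen status you will use, with matching cells, route and duration. Both the tumor growth and the deaths from old age are built into your numbers.

So yes, do the ordinary calculation. Divide the affected survivors you need by survival times incidence among survivors, which gives 9/(0.60 × 0.75) = 20 mice for an expected yield of nine. Keep your existing head and body monitoring and its humane endpoints, and order 20.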